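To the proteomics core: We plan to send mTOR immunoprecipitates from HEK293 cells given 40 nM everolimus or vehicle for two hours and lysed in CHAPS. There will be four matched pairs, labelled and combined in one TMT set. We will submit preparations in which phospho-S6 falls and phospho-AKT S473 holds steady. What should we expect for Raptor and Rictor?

Reply: Drift between runs is no obstacle, because all eight samples share one set. Be careful, though, about forecasting the contents of a purified complex from its performance in cells. A substrate can stay phosphorylated even when the assembly responsible is harder to isolate intact, and an inhibited enzyme can keep all its partners.

Your blots invite the forecast that only Raptor will drop, which may overestimate Rictor and make good samples look faulty. In mouse fibroblasts extracted with digitonin, this treatment lowers both proteins in the precipitate despite steady phospho-AKT. The reason is unknown, so with your cells and detergent I can only suspect the same.

Expect less Raptor, and be prepared for less Rictor. We will keep Rictor out of the normalisation, scale each partner to mTOR in its own channel, and compare drug with vehicle within pairs. Please reserve material for a reciprocal Rictor IP to check any decrease.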